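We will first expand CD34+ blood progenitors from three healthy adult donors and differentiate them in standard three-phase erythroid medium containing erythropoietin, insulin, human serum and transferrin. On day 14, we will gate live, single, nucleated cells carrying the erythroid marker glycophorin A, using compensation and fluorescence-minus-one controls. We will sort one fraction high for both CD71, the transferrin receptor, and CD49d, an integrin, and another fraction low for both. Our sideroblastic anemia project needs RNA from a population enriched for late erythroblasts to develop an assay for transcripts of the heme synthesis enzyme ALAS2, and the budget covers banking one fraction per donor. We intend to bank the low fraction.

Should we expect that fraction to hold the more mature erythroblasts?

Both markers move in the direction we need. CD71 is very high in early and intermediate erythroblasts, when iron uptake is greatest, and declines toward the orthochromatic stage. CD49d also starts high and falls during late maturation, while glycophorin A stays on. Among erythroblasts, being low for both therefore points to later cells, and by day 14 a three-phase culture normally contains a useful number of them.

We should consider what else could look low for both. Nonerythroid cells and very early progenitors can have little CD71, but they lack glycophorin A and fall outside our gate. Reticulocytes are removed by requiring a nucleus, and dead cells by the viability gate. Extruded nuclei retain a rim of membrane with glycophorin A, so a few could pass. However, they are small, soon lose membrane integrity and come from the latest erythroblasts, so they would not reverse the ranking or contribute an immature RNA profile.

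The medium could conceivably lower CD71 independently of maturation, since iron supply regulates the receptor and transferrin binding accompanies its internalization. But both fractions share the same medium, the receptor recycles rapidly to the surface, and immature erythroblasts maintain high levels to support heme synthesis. What matters, then, is whether these cells are maturing normally, because that is the condition under which either marker tells us their stage. A heme synthesis defect or abnormal iron loading might alter several surface proteins together, so we could not simply carry these gates over to a disease model. Here, although the assay is meant for sideroblastic anemia, our donors are healthy and the medium is standard. We have introduced no mutation, inhibitor or unusual iron load that would separate marker levels from maturity.

We also need the late cells to retain the transcript. They contain less RNA overall as transcription winds down, but they are still making heme, and ALAS2 message remains plentiful. Developing an assay calls only for enrichment and enough template, so some mixing of adjacent stages will do no harm.

We should bank the fraction low for CD71 and CD49d from each donor, as intended. For these unperturbed cultures, I am very confident that it will contain the more mature erythroblasts.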